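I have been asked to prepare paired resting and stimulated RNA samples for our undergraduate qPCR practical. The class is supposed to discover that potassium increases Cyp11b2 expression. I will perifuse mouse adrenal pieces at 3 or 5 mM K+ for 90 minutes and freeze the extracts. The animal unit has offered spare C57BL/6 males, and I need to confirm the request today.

The class needs a real difference to find, so I will request females. Their fragments should give roughly twice the transcript, or about one PCR cycle, whereas male fragments would probably leave students with overlapping curves. I will also arrange overnight chow below 0.02% potassium, keeping to the established procedure even though that step may prove dispensable. Each mouse will supply one stimulated gland and one resting gland. Since the sex difference rests on little evidence, I will verify the shift in each pair myself before making aliquots.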